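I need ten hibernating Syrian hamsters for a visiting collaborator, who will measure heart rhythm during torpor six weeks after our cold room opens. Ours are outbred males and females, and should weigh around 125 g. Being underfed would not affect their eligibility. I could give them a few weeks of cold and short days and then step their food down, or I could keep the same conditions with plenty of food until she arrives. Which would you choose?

Step the food down. Your second option takes about three months, so she would probably find the hamsters awake. With the first, almost all begin about a month after entering the cold, in either sex. That figure belongs to one outbred stock, so treat your run as a pilot and follow the recipe intact.

Set 5 °C and 8 hours of light from the outset. After three weeks, reweigh and take animals between 115 and 135 g. Keep the settings, and feed 10 g, then 5 g the following day, then 3 g every day. Look for torpor about ten days later.

Include extra animals so that a randomized, weight-matched group can eat the same food freely. Shortage is the likely reason for the faster start, and this comparison will test it.

Take core temperatures every 90 minutes for three to four weeks from restriction. An animal can enter torpor and then fail to rewarm, so fix the point for warming and refeeding now. Give your collaborator the animals that have entered and rewarmed by themselves repeatedly.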